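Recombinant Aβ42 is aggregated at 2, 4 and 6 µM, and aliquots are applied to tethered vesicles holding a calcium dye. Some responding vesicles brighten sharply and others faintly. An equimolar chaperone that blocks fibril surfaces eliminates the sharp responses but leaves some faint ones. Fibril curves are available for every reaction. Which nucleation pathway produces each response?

Oligomers O arise from free monomer m, either directly or on fibril mass M, and are then lost. With reaction orders p and q, this gives

dO/dt = k₁m^p + k₂m^q·M − k₃O.

Event counts are proportional to fO, where f is the active fraction. Surface blocking lowers k₂ but leaves k₁. Suppression beyond what the fibril kinetics predict, compared at each reaction's own half-time, therefore suggests that f fell. That can happen to a primary product, so sensitivity cannot establish origin.

Independent events add, so obtain each population's counts, a and b, by fitting H(n,t) = a(t)A(n) + b(t)B(n). Here A and B are normalised reference histograms of ions per event, n.

The equations then supply the tests. Early on, M is small, so a substantial rise suggests primary formation. Adding 2% seeds raises M and favours secondary products. An unrelated surface blocker should selectively reduce those same products. Finally, adding the chaperone to preformed aggregates tests for loss after formation. Assign each pathway only when these tests agree.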